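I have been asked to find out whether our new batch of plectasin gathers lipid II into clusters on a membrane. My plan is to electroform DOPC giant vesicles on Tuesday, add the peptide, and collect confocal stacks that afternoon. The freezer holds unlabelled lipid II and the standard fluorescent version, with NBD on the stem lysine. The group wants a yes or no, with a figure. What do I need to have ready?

Above all, I need a different probe. Plectasin gives no visible clusters with NBD on that lysine, although it does assemble on membranes containing lipid II. I could end up blaming a perfectly good batch.

I would have thought the position harmless, since the side chain stays mobile and binding doesn't require it. But the backbone of the first three stem residues, lysine included, is rigid in the complex. Perhaps the dye upsets a contact there, or perhaps assemblies form and dim it, an idea nobody has tested.

Clusters do show with NBD at the far end of the isoprenyl tail. I'll put that probe into DOPC vesicles at 0.4 mol%, add 1 µM plectasin, and image untreated vesicles alongside.

A modified tail may not behave quite like the native one, so I also want evidence without dye. Our unlabelled stock will serve for atomic force microscopy at 1% lipid II, with membranes lacking lipid II as the control.

Tuesday's session will have to move. Today I'll request the custom synthesis and book the force microscope.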